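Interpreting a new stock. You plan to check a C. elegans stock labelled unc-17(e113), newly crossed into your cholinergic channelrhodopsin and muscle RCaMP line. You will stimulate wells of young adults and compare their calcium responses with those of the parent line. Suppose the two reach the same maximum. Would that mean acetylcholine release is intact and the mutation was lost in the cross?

**Meaning:** No. This severe vesicle-loading mutant is expected to reach a normal peak in pooled recordings under sustained light. Its defect appears as an earlier decline, so a maximum cannot distinguish it from the parent.

**Action:** Record throughout 120 seconds of blue light, starting at 1.4 mW/mm². Subtract baseline and the blue-light offset. Retain the raw peaks, and plot ΔF(t)/ΔF(peak) for every well. Run the stock beside verified unc-17(e113) and two wild-type pools, with three replicates at standard and dimmer intensities. Look for the mutant curve to pass below wild type after approximately 20–25 seconds.

**Outcomes:** A reproducibly earlier decline with equal peaks fits the expected defect, although other mutants can produce it. Peaks that differ only in dim light suggest that stronger stimulation was masking the defect. If even the verified mutant stays within wild-type scatter, the decline cannot score this strain on your setup.

**Decision:** Keep the stock, judge its response on both height and decline, and settle its identity by genotyping.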